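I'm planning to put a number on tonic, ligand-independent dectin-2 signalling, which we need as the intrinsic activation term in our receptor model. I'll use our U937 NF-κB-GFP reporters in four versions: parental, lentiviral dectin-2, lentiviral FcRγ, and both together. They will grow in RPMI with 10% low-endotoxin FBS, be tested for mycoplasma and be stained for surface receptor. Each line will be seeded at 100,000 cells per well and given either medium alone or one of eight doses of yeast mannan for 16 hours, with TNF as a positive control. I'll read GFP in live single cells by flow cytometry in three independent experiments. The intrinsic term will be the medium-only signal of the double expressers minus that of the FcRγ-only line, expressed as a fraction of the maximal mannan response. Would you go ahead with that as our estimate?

Your medium-only wells contain no added ligand, but your model needs the signal from a receptor that has no ligand bound. For dectin-2 those may be different things. It recognises high-mannose structures, which can occur on serum glycoproteins, on the U937 cells themselves and on material released by dying cells. Over 16 hours, the receptor has ample opportunity to meet them.

Much of the other background is already handled. Subtracting the FcRγ-only line accounts reasonably for basal reporter activity, transduction and adaptor expression. Low-endotoxin serum and mycoplasma testing make contamination an unlikely explanation, surface staining confirms that the receptor arrives, and TNF shows that each reporter can respond. But signalling driven by a culture glycan would need both dectin-2 and FcRγ, just as true tonic signalling would, so it would survive your subtraction intact. Dividing by the maximal mannan response would only rescale it.

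Removing serum would leave the cells' own glycans in place. Chelating calcium would stop lectin binding but also disturb signalling, and a blocking antibody could cluster the receptor. The cleaner separation is to disable the sugar-binding site itself. I am sure that the present design cannot distinguish the two sources, although I can't say whether ligands contribute a little of the signal or most of it.

So I wouldn't use that difference as the intrinsic term yet. I would add a fifth line expressing FcRγ with dectin-2 whose EPN motif is changed to QPD, which should remove mannose recognition. Confirm that it no longer responds across your mannan series, and compare it with wild type at matched surface staining, since poorer expression would mimic a loss of tonic activity. Then take the mutant's medium-only signal minus that of the FcRγ-only line, as a fraction of the wild-type maximal response, as your estimate. If it agrees with the wild-type figure, your original number was probably sound.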